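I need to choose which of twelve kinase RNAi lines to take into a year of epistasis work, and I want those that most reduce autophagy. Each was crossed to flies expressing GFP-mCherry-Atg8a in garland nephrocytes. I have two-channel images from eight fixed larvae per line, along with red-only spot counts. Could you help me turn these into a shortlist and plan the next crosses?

Rebuild the ranking before setting up crosses, because those counts could select the wrong kinases. Garland cells appear to destroy this reporter so quickly that large, scorable autophagosomes are missing, and the remaining mCherry is unreliable. Active autophagy dims the cells, so your candidates are the lines with the most GFP.

1. Confirm that the crosses share a driver, temperature and UAS transgene number.
2. Outline whole cells in a consistent plane and record mean GFP minus background.
3. Average within each larva, then divide by the mean of neutral control larvae imaged identically.
4. Using larvae as replicates, shortlist lines clearly above one. Those below one suggest increased autophagy.

Results differ between laboratories, so first verify that Tor RNAi lowers your signal and Atg5 RNAi raises it.

Kinases can also affect growth and protein synthesis. Make your next cross to plain GFP under the same driver, which should stay unchanged, and examine the finalists by electron microscopy before committing the year.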